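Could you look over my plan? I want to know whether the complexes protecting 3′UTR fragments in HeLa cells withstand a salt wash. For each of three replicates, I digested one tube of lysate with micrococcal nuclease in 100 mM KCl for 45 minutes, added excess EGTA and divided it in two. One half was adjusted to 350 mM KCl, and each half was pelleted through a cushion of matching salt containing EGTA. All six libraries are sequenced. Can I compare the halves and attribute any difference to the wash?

Yes, go ahead. Salt complicates this comparison when it is present during micrococcal nuclease digestion. There, 350 mM tends to leave more 3′UTR footprints than 100 mM, because they tolerate salt but are easily digested. Labs report mixed results on that, so check it with a titration if you ever vary the digestion buffer.

Your halves shared one digest, and EGTA stopped the calcium-dependent enzyme before the salt changed. Divide 3′UTR reads by all mRNA reads, compare halves within replicates, and read a consistent drop as preferential loss during washing.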